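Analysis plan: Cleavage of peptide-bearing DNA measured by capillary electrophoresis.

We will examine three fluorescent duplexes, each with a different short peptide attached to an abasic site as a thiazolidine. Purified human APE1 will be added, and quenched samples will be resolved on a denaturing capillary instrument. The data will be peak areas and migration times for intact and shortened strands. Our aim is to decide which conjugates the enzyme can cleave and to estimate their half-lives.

Each conjugate will be assessed at both 10 mM MgCl2, pH 7.5, and 0.1 mM MgCl2, pH 6.8, with carried-over EDTA accounted for. The first condition alone could make all three appear resistant, since high magnesium suppresses thiazolidine incision even with micromolar APE1.

We will titrate 0.1 to 600 nM enzyme at 30°C and sample at 0, 5, 10, 20, 30 and 40 minutes. Saturation is expected around 20 nM in low magnesium, but that estimate rests on one peptide in one sequence, so we will locate each plateau and extend incubation there.

The intact conjugate peak will be divided by total labelled DNA area and normalised to time zero. The slope of its natural logarithm against time gives −k, and the half-life is 0.693/k. Distinct phases will be fitted separately.

A substrate call requires loss exceeding enzyme-free and 10 mM EDTA controls, plus a peptide-bearing fragment from 3′-labelled DNA, distinguished from a plain abasic product standard. A resistant call requires failure in both buffers with excess enzyme and prolonged incubation while abasic DNA is cut. Every call will state its buffer.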